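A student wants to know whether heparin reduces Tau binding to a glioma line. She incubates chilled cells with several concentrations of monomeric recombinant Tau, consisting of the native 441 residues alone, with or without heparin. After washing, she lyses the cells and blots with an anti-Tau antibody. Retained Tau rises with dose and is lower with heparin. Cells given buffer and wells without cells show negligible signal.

**1. When can the design of a Tau probe distort a binding assay, and does that apply here?**

A bulky partner such as APEX2 fused to the N-terminus can prevent cell binding even with the repeats intact, probably by covering a nearby binding region. That calls for C-terminal tagging and a comparison of orientations. Her protein contains only native residues, and the antibody arrives after lysis. Nothing obstructs the N-terminus during binding, so she needs no new constructs.

**2. How should she analyze the blots?**

She should quantify bands within the linear range, normalize to a loading control, and subtract the buffer-only background. At each dose, fractional inhibition = 1 − (signal with heparin ÷ signal without heparin). Independent repeats will give the uncertainty.

**3. What can she conclude?**

The ordinary reading holds: Tau binds these cells, and heparin reduces that binding. This is consistent with a contribution from heparan sulfate, which she can test with heparinase. Other cell types need their own test, because heparin sensitivity varies.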